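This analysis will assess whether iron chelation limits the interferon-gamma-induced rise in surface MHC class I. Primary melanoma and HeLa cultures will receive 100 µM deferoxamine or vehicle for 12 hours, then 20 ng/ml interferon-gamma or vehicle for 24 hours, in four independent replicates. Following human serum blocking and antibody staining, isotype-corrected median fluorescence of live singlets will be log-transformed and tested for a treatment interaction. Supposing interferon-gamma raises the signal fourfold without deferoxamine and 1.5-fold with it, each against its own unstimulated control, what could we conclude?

The cytometer responds to antibody bound per cell, which reflects accessible surface MHC class I. Serum blocking, isotype subtraction and gating on live singlets deal with most Fc binding, autofluorescence, dead cells and doublets. Deferoxamine has no evident means of generating or quenching the signal in washed cells.

Prolonged chelation could nevertheless lower surface proteins or staining generally. If induction were intact and every signal were halved, values of 100 and 400 would become 50 and 200. The rise would remain fourfold, and the log-scale interaction would be zero. A uniform change in cell size cancels in the same way. To produce 1.5-fold, the loss would have to be about 2.7 times greater in stimulated cells. Reduced protein synthesis could preferentially restrict newly made MHC, but that would be a mechanism of limited induction, leaving its selectivity open.

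The ratio could also shrink because the denominator rose. If deferoxamine increased basal staining about 2.7-fold, stimulated cells would reach the same level in both arms. Arrested cells can enlarge, but an increase that great confined to unstimulated cells is unlikely, and the four group medians would reveal it immediately. They should be reported alongside the ratios.

Given a consistent interaction, the conclusion is that deferoxamine blunts the interferon-gamma-induced rise in surface MHC class I, leaving a fold induction about 38% of normal in whichever cultures show the pattern. This is consistent with iron being needed for the full response. Iron-saturated deferoxamine would confirm the dependence on chelation. The experiment does not establish selectivity for MHC class I or identify the affected step, for which another inducible protein such as ICAM-1, STAT1 phosphorylation and HLA transcripts would be informative.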